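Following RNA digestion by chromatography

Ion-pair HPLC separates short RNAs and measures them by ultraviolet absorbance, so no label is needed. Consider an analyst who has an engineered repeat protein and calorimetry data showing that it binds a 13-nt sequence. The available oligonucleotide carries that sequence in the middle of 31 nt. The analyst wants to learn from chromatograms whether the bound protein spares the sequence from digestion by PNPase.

The position of the site matters more than the detector. A free 3′ stretch can allow PNPase to engage, apparently strip off the protein and digest everything, concealing real binding.

Begin with an oligonucleotide that terminates in a hydroxyl 0–1 nt beyond the site. Calculate survival as the intact peak area with protein and enzyme divided by the area with protein alone, and confirm degradation in BSA and nonbinding RNA controls. Reserve the longer molecule for boundary mapping with Dis3.

Findings on this effect are sparse and inconsistent, so compare both substrates with your own protein.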